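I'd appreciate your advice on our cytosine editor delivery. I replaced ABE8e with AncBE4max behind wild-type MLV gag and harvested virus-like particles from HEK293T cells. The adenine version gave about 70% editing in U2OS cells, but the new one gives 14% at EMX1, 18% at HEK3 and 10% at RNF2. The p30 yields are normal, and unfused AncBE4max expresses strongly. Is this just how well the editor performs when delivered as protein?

Test loading before concluding that. Native Gag codons can throttle the whole fusion even though the editor expresses well alone. ABE8e may be fast enough to hide this, and the helper makes p30 regardless.

Rebuild only the fusion's Gag with human-optimized codons, keeping its amino acids and the helper unchanged. Produce both versions together, measure editor per p30 by ELISA, and compare your three sites at matched doses. Loading may about double, though support for this is still narrow. If cargo and editing climb together, your particles were short of editor.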